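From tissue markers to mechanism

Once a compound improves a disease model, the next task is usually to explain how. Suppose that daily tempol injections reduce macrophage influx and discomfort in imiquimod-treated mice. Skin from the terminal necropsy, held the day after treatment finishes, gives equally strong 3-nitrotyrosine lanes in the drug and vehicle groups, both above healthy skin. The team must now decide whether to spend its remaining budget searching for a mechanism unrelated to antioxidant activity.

These lanes cannot justify that search, because they do not record cumulative protection. Tempol reduces skin nitration within 30 minutes, and essentially all of the reduction is gone a day later, although the benefit to the animal remains. Rapid replacement of nitrated proteins is a plausible but untested explanation.

The team should first repeat the treatment with tempol and vehicle groups collected at both 30 minutes and 24 hours after injection. Injections are staggered, time since cream is matched, and skin is snap-frozen on excision. Whole-lane signal is normalized to GAPDH, checked against healthy skin, and compared between treatments at each time.

An early decrease with no late difference demonstrates transient suppression. It keeps an antioxidant mechanism in play without proving that it causes the benefit. The time course is poorly defined, so an intermediate collection is worthwhile.

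Testing the old lysates for other markers is no shortcut. In this model, protein carbonyls can rise without responding to tempol, and 4-hydroxynonenal adducts may not rise detectably at all.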